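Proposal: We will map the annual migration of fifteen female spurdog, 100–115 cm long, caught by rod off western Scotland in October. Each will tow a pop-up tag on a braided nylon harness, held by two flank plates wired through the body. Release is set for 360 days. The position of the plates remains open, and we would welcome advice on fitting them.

Review: The position matters because whatever the wires cross will be under strain whenever the animal swims. Flesh that easily withstands a brief pull may yield gradually to a slight one that never stops.

The natural choice here would be the muscle near the back of the first dorsal fin, well away from the spine. That muscle is thin, and wires travel through it, probably driven by the tag's drag. Harnesses can come off after six or seven months, so your October tracks could stop around April or May and miss the summer entirely.

Please specify that the front wire passes through the cartilage at the base of the first dorsal spine. The evidence is modest, but this anchor can hold for a full year. Use plates of about 45 × 10 × 2 mm over 3 mm silicone pads, joined by 0.8 mm stainless wire, with the rear wire running parallel through muscle. No standard depth exists, so budget for dissecting a female of similar size to find a route clear of the hard spine and the vertebral column.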